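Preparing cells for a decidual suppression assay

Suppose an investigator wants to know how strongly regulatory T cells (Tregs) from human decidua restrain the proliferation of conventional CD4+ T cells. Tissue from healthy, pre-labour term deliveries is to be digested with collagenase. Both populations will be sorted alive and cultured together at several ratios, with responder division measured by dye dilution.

A suppression assay describes only the cells that reach the well. In this tissue some Tregs express CD127, and the CD25-high CD127-low gate familiar from blood leaves out any that exceed its limit. The assay then tests a selected part of the population, and a post-sort purity check gives no warning.

A workable alternative uses CD26, which conventional decidual CD4+ cells express and which is low on Tregs. Plot it against CD25 within live CD4+ T cells. The CD25-high CD26-low fraction is an enrichment, with about four cells in five positive for FOXP3 and Helios, and suppression should be interpreted accordingly.

Experience differs among laboratories, so examine a spare portion of digest beforehand. Label CD4, CD25, CD26 and CD127, fix, and label both transcription factors. Under a common CD25-high threshold, determine how pure the CD26-low and CD127-low gates are, and what proportion of all double-positive CD4+ cells each recovers.

For the cultures, begin with CD25-high CD26-low suppressors and CD25-low/intermediate responders, accepting both at any level of CD127.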